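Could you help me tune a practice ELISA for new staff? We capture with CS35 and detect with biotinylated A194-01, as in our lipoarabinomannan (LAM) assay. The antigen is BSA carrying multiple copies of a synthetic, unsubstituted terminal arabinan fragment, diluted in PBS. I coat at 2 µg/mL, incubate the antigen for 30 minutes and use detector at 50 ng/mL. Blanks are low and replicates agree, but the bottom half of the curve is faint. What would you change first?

Start with an ordinary antibody titration. With LAM purified from cultures, I would first consider mild alkaline deacylation, because succinate and other esters probably hide many of the termini these antibodies recognize. Your fragments are synthetic and unsubstituted, however, so they have no esters to remove. Base would uncover nothing and could damage the carrier protein.

1. Coat wells with CS35 at 2, 5 and 10 µg/mL, then block with 1% BSA.
2. Add the conjugate as supplied, at one low and one middle concentration, and include blanks for every condition.
3. Extend the antigen incubation to 90 minutes at room temperature.
4. Cross each coating level with detector at 50, 125, 250 and 500 ng/mL, keeping streptavidin-HRP and development time constant.
5. Choose the combination that best separates the low standard from its blank.

Then run a full twofold dilution series and fit a four-parameter logistic curve. Read the detection limit where it crosses the blank mean plus three standard deviations. If color remains weak, check the enzyme reagent, substrate and antigen concentration.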